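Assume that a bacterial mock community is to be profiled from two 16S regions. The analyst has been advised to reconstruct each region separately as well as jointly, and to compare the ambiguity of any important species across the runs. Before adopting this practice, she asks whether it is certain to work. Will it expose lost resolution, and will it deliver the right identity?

It exposes the losses whatever their cause, but it does not establish identity. Both answers follow from how the data arise.

Each region yields counts of fragments, and each fragment can match several references. Intersecting two candidate lists could never lengthen either. Joint reconstruction instead chooses reference weights to fit both sets of counts, which imposes no such bound. In a two-region mock, average ambiguity falls, yet roughly 40% of species fare worse than with their better region.

Measuring that loss requires three runs differing only in the regions included, so hold reads, references and filters fixed. In each, merge groups by species, discard species below 0.1% and renormalize. Give the target's candidates, across all its groups, weights p summing to one. For n equal candidates, H = −Σ p ln p equals ln n, so A = exp(H) is an effective candidate count. A loss is exactly the case A(joint) > min(A₁, A₂). The true sequence appears nowhere in this formula, which is why it cannot certify correctness.

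She should use the joint profile, report all three values for important species, and keep both lists for any that lose until Sanger sequencing settles their identity.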